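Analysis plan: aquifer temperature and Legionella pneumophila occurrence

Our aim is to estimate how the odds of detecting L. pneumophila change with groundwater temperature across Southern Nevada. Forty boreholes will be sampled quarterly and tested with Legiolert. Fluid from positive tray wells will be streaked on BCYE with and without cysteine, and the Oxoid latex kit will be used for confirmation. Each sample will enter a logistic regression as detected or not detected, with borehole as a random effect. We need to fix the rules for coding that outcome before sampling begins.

A hasty analysis would code every sample that grows without cysteine and fails latex as a non-detection, and so undercount L. pneumophila. In Legiolert-enriched groundwater from this region, some wells containing the species give slow, sparse growth on cysteine-free BCYE and react with neither serogroup 1 nor 2–14 latex. Most trays confirm normally, but expect roughly two thirds of all samples that grow without cysteine to be true positives. The outcome will therefore be assigned as follows.

1. Accept samples that confirm normally. Hold any that grow without cysteine or fail latex as presumptive.

2. Draw 1 mL directly from a large positive well and centrifuge at 13,000 × g for 2 minutes. Isolating colonies first adds at least two days for little gain. Identify the pellet by step 3 or step 4. Neither depends on cysteine requirement or latex antigens, and either largely recovers the missed positives.

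3. For qPCR, resuspend in 200 µL molecular-grade water and heat at 95°C for 10 minutes. Run 1 µL in a species-specific mip reaction with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water to 10 µL.

4. For MALDI-MS, wash in 1 mL LC/MS-grade water and resuspend in 300 µL. Add 900 µL ethanol, centrifuge, remove all supernatant and air-dry for at least 5 minutes. Resuspend in 25 µL 70% formic acid, add 25 µL acetonitrile and centrifuge. Spot 1 µL of supernatant in duplicate, dry and overlay with 1 µL HCCA matrix. Require at least one L. pneumophila score above 2.00.

5. If the fluid does not confirm, test more positive wells from that tray.

Code a presumptive sample as detected when any well confirms, and as not detected only when the additional wells also fail. Fit the temperature model to those resolved outcomes.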